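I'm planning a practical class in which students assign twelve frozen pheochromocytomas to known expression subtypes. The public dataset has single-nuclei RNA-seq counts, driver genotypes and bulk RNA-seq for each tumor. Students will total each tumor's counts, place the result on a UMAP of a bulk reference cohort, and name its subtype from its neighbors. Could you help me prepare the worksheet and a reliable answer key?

Have students make two totals per tumor, because the answer can depend on which nuclei go in. A total of all nuclei usually lands beside the tumor's bulk sample, but normal nuclei sometimes pull it away. Counting only neoplastic nuclei brings it back, even though the bulk sample is whole tissue. Labs' results vary here, so work through the comparison yourself before writing the key.

Put these tasks on the worksheet:

1. Identify neoplastic nuclei by chromaffin markers, and confirm them by inferred copy number.
2. Sum each tumor's counts over all nuclei, then over neoplastic nuclei alone.
3. Quantile-normalize both sets to the reference distribution. In each set, subtract every gene's average departure from the reference values for the tumors' genotypes.
4. Mean-center the reference's variable genes, and project onto the fixed map with `umap_transform`.
5. Compare each version with the tumor's bulk sample by subtype and correlation.

Base the key on whichever version agrees better across the twelve tumors. If they tie, give credit for either.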